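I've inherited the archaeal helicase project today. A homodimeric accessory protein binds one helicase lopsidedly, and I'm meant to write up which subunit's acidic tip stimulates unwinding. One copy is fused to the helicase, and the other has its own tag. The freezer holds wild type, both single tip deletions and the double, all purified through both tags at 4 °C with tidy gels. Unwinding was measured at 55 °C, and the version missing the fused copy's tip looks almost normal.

Those gels describe cold, freshly captured protein, but the rates come from 55 °C. I don't know what exists at that temperature. The tip may anchor the assembly through the helicase without touching the dimer interface. If deleting it lets the other copy go, I'll have wild-type dimers that might stimulate unwinding and hide a real defect.

So my priority is size exclusion with multiangle light scattering on all four, in unwinding buffer at 55 °C. I need one species of the right mass, with no free dimer or double-sized material. Checking wild type alone won't do.

For fresh samples, I'll keep early second-column fractions with balanced bands, gel-filter cold and assay straight away, alongside helicase alone and unfused mixtures.

If the suspect mutant holds together without swapping subunits, I can call its missing tip dispensable. Otherwise I'll report a mixture rate and rely on the reciprocal mutant, provided that one is intact. Rescue would still be my guess, so I'd titrate wild-type dimer into the double deletion and see whether unwinding recovers.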